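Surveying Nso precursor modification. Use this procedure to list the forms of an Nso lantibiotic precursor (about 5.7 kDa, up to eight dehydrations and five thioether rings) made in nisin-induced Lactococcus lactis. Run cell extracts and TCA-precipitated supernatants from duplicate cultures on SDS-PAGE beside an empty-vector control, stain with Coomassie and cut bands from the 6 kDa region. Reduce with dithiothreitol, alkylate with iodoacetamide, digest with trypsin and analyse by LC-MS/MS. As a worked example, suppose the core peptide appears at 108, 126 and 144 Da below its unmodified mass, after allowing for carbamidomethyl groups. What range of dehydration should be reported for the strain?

Each dehydration removes about 18 Da, so losses of 108, 126 and 144 Da correspond to six, seven and eight waters. Now let's imagine that this range proved wrong, although the duplicates agreed and the empty-vector lane was clean. Those controls could not reveal a form that we never collected or recognised.

We might first have left it in the gel. Rings can change a peptide's shape and SDS binding, so mobility need not track mass exactly. However, the whole span from zero to eight dehydrations is only 144 Da, about 2.5% of the precursor, and these gels resolve such small peptides coarsely. A form would have to move clear of the excised region, probably by the equivalent of a kilodalton or more. That is unlikely for variants of the same chain, provided we cut the region generously and include any neighbouring band absent from the control.

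We might instead have lost it at digestion. Rings protect nearby trypsin sites, so a poorly modified core could end up in shorter pieces than a mature one. Those pieces would still enter the LC-MS/MS run, and linear peptides are generally easier to identify than cyclised ones. We should include them in our search, but nothing in the example indicates such a population. Differences in digestion and ionisation mainly prevent us from turning peak heights into proportions.

Finally, water loss in the ion source could add a false step to the ladder. It is usually minor, and its product would coelute exactly with the parent, whereas real dehydration variants tend to separate.

We should report six to eight dehydrations among the detected precursor forms, with the highest reaching the expected maximum of eight. This does not exclude scarce, less dehydrated forms. Nor does it establish five rings, since cyclisation changes no mass and must be judged from cysteine alkylation and fragmentation.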